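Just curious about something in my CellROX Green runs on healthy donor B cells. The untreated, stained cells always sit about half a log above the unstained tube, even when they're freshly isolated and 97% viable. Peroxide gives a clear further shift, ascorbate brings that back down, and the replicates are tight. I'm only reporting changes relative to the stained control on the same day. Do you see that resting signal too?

That resting signal is expected, and half a log is unremarkable. Healthy B cells continually make some ROS, and the dye has a little fluorescence of its own, so stained cells sit above unstained ones. Your peroxide shift, ascorbate reversal and tight replicates show that the assay is working, and the same-day stained control is the right reference.

There's nothing to fix, but two habits help when comparing donors:

- Keep dye concentration, cell density, loading time and the wait before acquisition constant, because oxidized dye accumulates.
- Report fold change in median fluorescence of live singlets, and call the resting signal baseline fluorescence, since it isn't all ROS.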